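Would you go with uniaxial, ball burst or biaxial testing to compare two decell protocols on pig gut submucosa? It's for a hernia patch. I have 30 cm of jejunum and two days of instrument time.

I'd use ball burst. It loads the sheet in all directions, is widely reported for hernia meshes, and fits easily into two days.

Cut about twelve 2.5 cm lengths, open them flat and alternate protocols along the gut, giving six each. Split each piece into its smooth and wrinkled regions and compare protocols within each region, since a detergent may stiffen one and barely change the other. Check the fixture first, because the standard 25.4 mm ball setup needs larger pieces, so you'll need one scaled down to fit a single region. Test hydrated at about 25 mm/min, with sandpaper in the clamps, recording thickness, peak load and stiffness. Practice on offcuts.

Without a small fixture, use uniaxial strips cut from each region in a consistent direction, since submucosa is anisotropic. Biaxial is better for modelling directional stiffness, but it is slow and rarely gives failure strength. With one pig, treat the ranking as preliminary.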